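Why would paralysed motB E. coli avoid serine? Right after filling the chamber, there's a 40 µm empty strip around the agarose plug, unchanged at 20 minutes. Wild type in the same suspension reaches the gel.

They almost certainly aren't avoiding it. Paralysed cells can't swim away, and a gap that is there immediately points to how the chamber filled. Most likely, a film of cell-free liquid around the plug wasn't displaced by the incoming suspension. Wild type swims across 40 µm in seconds, whereas motB cells diffuse only about 20 µm in 20 minutes, and less once they settle and stick. Since wild type reaches the gel, an air gap or solid barrier is unlikely.

To confirm it, run a plug without serine and add 1 µm fluorescent beads to the suspension. Both beads and motB cells should leave the same strip. Focus from one glass surface to the other as well, because a plug that is wider at the top can shelter the floor from settling cells. Letting plugs set in a humid box at room temperature, without chilling, helps limit condensation around them.

Your assay is probably fine, but don't divide wild-type counts by motB counts near the edge, as that creates enormous false enrichment. Normalise wild type to its own distant density and compare serine with buffer plugs. If you want a mutant control, use a swimming but nonchemotactic cheY deletion.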